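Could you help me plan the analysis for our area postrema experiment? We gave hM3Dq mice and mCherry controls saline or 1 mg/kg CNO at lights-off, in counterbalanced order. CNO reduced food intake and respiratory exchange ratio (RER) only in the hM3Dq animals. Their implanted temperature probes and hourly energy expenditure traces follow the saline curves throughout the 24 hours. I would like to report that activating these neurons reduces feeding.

Go ahead with the standard crossover analysis at the dose you used. Fit intake with a mixed model containing virus, treatment, their interaction and session, with mouse as a random effect. The interaction tests whether CNO does more in hM3Dq animals than in controls. Report its size and confidence interval, and handle RER the same way.

A dose of 1 mg/kg causes trouble when it activates brainstem neurons strongly enough to bring on something like torpor. Mice then cool and spend less energy, and their intake and RER fall as part of that shutdown. In that case, you would titrate towards 0.03 mg/kg. Your mice maintain both temperature and expenditure, at a time resolution that would reveal a short dip, so you have no need to repeat the work at lower doses. Put those traces beside the feeding plot.

Your proposed wording is appropriate. Calling the effect satiety would take a conditioned taste avoidance test, and the lower RER may simply follow from the smaller amount eaten.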